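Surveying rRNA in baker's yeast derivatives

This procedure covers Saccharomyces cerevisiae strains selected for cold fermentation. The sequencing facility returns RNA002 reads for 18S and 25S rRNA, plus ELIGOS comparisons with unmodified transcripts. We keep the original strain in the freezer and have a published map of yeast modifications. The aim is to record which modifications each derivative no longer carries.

1. Sequence and analyse the original strain identically. The map shows what is present, but only this run shows what is detectable, so using the map alone exaggerates losses.
2. Tune cutoffs on its mapped sites, starting from an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. Include five neighbours on either side, because signals spread.
3. Record detectability for each position, because shared chemistry does not guarantee shared behaviour. In E. coli, m6A1618 is normally missed while m6A2030 is called, so only the latter's absence suggests reduced methylation. Yeast needs its own list. Agreement between labs is mixed, so check yours with a replicate.
4. Flag absences only at well-covered sites called in the original strain. Enter the rest as undetermined, since they could be missed while fully modified.
5. Compare error rates at flagged sites to exclude cutoff artefacts. A decline partway or fully to the transcript's rate suggests reduction or loss.
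6. Examine the responsible enzyme or guide snoRNA gene, and confirm with a site-specific assay, because basecalling errors are indirect evidence.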